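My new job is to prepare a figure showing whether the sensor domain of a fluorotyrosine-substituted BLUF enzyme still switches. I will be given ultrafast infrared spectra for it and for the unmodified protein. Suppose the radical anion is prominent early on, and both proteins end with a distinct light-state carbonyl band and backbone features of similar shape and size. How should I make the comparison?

If the spectra ended at the radical, I would want dark and continuous-light assays before calling anything inactive, because a flash can miss a rare state that accumulates. Here, though, the light-state band is plainly present with normal backbone changes, and that establishes switching of the domain.

I will choose the same late delay for both proteins, scale each spectrum to its initial flavin bleach, and overlay them with the carbonyl and backbone features marked. These data are enough, so my caption will say that the BLUF domain photoactivates.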